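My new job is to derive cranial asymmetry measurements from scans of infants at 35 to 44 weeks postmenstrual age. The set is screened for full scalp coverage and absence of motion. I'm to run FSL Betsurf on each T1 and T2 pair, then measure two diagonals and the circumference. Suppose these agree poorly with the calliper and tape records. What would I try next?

Cropping would be everyone's first suspect, but the screening excludes it. That leaves me looking at a single outline negotiated between two images. When one input marks an edge badly, giving it influence can undo what the other gets right.

T2 marks newborn scalp less well than T1, and probably shifts the fit locally. One bulge or dent at the end of a diagonal could create an asymmetry, or conceal a real one.

My next move would be to remove T2, because it can substantially worsen Betsurf's scalp throughout this age range. Even T1-only Betsurf can miss by a centimetre in spots, so I'd keep it as a comparator and try automatic T1 thresholding, which has similar average error and much smaller extremes. I'd fill the mask in three planes, compare tail errors against three traced heads at each of four ages, and then recheck circumference against tape for both correlation and systematic offset.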